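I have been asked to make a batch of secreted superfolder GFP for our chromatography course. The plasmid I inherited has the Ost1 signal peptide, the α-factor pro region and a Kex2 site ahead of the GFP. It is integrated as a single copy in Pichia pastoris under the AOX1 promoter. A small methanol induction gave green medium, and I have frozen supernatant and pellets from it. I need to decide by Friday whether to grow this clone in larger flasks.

Is there any reason to rebuild this leader first? I know of one setting where I would. In wild-type Saccharomyces cerevisiae, the receptor Vps10 sends superfolder GFP from the Golgi to the vacuole, and this hybrid loses more that way than a direct Ost1 fusion. The pro region offers little in return, because its main service to this GFP is rescuing posttranslational entry into the endoplasmic reticulum (ER), and Ost1 works cotranslationally.

My clone is Pichia, though. Vacuolar GFP is negligible in this host, and the hybrid clears the ER quickly, leaves little in the cells and outperforms the complete α-factor leader. I will keep the construct and do an ordinary scale-up.

1. I will immunoblot the frozen medium and pellets, loading equal culture equivalents. Other labs have mixed experience with these leaders, so I want to see for myself that most of the product is outside.
2. On that blot, I will compare the secreted band with mature GFP. A larger band or smear would suggest incomplete leader removal, which I could follow up by mass spectrometry.
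3. I will streak the clone, save a glycerol stock and grow a starter culture.
4. I will expand the culture in baffled flasks and induce with methanol as before.
5. I will sample medium and cells during induction, since expression can change with aeration, and harvest when the secreted amount levels off.
6. I will clear the supernatant by centrifugation, filter it and store aliquots for the course.

This decision covers only superfolder GFP. If next year's class wants another protein, even another fluorescent one, I will compare Ost1 alone, the hybrid and the complete α-factor leader for both yield and processing. For Friday, my answer is to go ahead with the clone we have.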